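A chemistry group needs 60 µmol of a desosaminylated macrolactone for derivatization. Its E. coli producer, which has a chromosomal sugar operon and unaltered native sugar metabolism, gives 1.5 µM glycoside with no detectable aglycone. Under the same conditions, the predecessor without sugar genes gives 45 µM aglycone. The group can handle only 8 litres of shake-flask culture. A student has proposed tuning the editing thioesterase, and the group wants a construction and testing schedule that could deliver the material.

**1. Is the target plausible in 8 litres?**

It may be. The group needs 7.5 µM before purification losses, a fivefold rise. The lack of aglycone suggests that only the synthase is worth improving, but sugar genes can depress total output while leaving conversion complete. Compare molar outputs:

R = (glycoside + residual aglycone) / (aglycone without sugar genes) = 1.5/45, or about 0.03.

A value so far below one makes sugar metabolism the priority. There is roughly 1/R, or thirtyfold, to recover, although nothing guarantees recovering all of it. Thioesterase tuning alone is likely to give less than twofold and miss the target.

**2. In what order should the strains be built?**

The deletions come first because they can give around tenfold. Inactivate whichever of rmlC, wecDE and vioAB the host carries, as their products consume the precursor TDP-4-keto-6-deoxy-D-glucose. Preserve rmlA and rmlB, which supply it.

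In that background, test a plasmid with additional copies of the sugar operon. Do not count on lowering copy number to relieve burden, since without the deletions this can reduce titre. Finally, tune the thioesterase and restore native docking domains if they were replaced. These modest gains can stack on the larger one.

**3. What must be measured before fixing the batch size?**

Compare each strain with its parent in biological triplicate, choose by absolute glycoside titre, and recalculate R. Use separate calibrations and recovery checks for aglycone and glycoside, whose ionization and partitioning differ. Run the usual dilution plus further tenfold and hundredfold dilutions, covering 0.5 to 30 times the parent titre, or up to 100 times for combined changes.

Then divide 60 µmol by the measured titre and the fractional purification yield to obtain the volume. Wait for that measurement, because the expected gains rest mainly on one pathway in one host lineage, and the loss of output remains unexplained.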